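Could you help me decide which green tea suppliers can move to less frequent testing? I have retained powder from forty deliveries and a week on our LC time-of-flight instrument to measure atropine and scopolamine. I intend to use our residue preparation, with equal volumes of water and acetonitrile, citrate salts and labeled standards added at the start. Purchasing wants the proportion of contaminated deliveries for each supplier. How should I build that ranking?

Most people would run the residue preparation, see corrected recoveries near 100%, and count detections. That could reward suppliers whose contamination you simply missed. Adding water in citrate QuEChERS markedly shrinks these peaks, probably because the protonated alkaloids remain in the aqueous layer. Labeled standards correct the ratio but cannot rescue an undetectable peak.

Settle the extraction before using your retained samples.

1. Begin with 2.5 g of powder, your labeled standards and 20 mL of acetonitrile alone. Shake for 30 minutes before salts and cleanup.
2. Process blank tea both dry and wetted, with equal acetonitrile volumes. For each, divide the raw area of a pre-extraction spike by that of a post-extraction spike to get recovery. Compare the latter with a solvent standard for suppression. Keep water only if it performs better.
3. Because the evidence for dry extraction is limited and comes from spikes, check a naturally contaminated tea against acidified aqueous methanol.
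4. Establish one reporting limit, then calculate each supplier's proportion above it with a confidence interval. A few negative deliveries are weak grounds for testing less.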